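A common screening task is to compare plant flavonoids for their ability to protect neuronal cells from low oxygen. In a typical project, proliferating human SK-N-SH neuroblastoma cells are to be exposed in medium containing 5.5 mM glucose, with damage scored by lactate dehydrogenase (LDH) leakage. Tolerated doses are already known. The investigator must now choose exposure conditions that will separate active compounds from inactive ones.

The most consequential choice is to retain 10% serum before and during exposure. Serum-free medium gives a cleaner assay, but it can leave neuroblastoma cells almost unharmed by days of hypoxia, apparently because they spend less ATP making protein.

Equilibrate fresh complete medium with 95% N₂/5% CO₂ for about 15 hours. Put it on the cells, with flavonoid or vehicle, immediately before withdrawing oxygen. Correct for serum LDH using cell-free blanks, and obtain a Triton maximum for every condition. Percent leakage equals 100 × (sample − blank)/(maximum − blank).

Treatments that slow translation should protect. Cycloheximide at 5 µg/mL therefore serves as the positive control, and any active flavonoid should be tested for effects on protein synthesis.

Evidence for the serum requirement is limited to one line, and results are inconsistent across cell types. Lowering serum actually aggravates hypoxic death in certain non-neuronal tumour lines. Begin with a pilot covering both serum conditions and both oxygen levels at 24, 48 and 72 hours, and adopt an exposure giving distinct but submaximal injury.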